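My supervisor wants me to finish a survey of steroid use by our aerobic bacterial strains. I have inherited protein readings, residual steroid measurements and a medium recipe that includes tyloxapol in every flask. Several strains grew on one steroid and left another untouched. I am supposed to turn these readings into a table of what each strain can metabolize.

Normally I would treat a uniform recipe as a fair comparison, but it can hide any activity that needs different delivery. Tyloxapol may suit a strain on one steroid and fail it on the next, and water solubility will not tell me where.

So I will rerun each negative pair both without a carrier and with methyl-β-cyclodextrin. I will try 0.5–1 mM steroid and 0.5–1.5% cyclodextrin, after checking tolerance on a known substrate. Each condition gets its own controls. Growth is the protein gained over a steroid-free culture, and removal is 1 − (steroid in culture ÷ steroid in uninoculated medium), using whole-culture extracts that I also check for metabolites.

Anything still inactive gets an additional growth substrate under all three delivery conditions. One repeatable positive is enough, although I can claim sole-carbon use only for growth plus removal without that addition. I will label the rest as undetected and list what I tried.

Carrier dependence is documented in only a few actinobacteria, so only the reruns can tell me how much our table will change.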